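On purified skeletal muscle actin, the human proteins SH3BGRL and SH3BGRL-3 inhibit growth at the filament's pointed (slow-growing) end at concentrations roughly 100 to 250 times lower than they need to slow subunit loss. Tropomodulin-3, a standard pointed-end capper, shows no such gap. Judging by depolymerization alone therefore makes them look about 60-fold weaker than tropomodulin-3, although they beat it against growth.

The cause isn't established. They may obstruct incoming subunits without holding terminal ones in place, or bind growing ends more tightly than shrinking ends.

Before dismissing a capper that looks weak in depolymerization, check elongation. Incubate it with seeds made from 0.8 µM filamentous actin and 8 nM capping protein, which blocks the opposite, barbed ends. Add 2 µM actin monomers (8% pyrene-labeled) in polymerization buffer and measure the initial fluorescence slope. Test final candidate concentrations of zero, 1/100, 1/10 and 1 times its depolymerization midpoint, the dose giving half-maximal inhibition. Include 0.2 µM tropomodulin-3 as a positive control.

If halving growth needs about the full dose, the assays agree and one midpoint will do. If nothing inhibits, including tropomodulin-3, check barbed-end capping. If only the candidate fails, or growth accelerates, check for new filaments by microscopy. Both SH3BGRL proteins start new filaments at micromolar doses, which could mask inhibition. If no extra filaments appear, the candidate is weak against growth too.

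If the low doses inhibit strongly, make the full comparison, which reveals the potency that depolymerization misses:

1. Titrate the candidate and tropomodulin-3 in elongation, from low nanomolar concentrations upward.
2. Titrate both in depolymerization. One workable recipe is to polymerize 10 µM actin (20% labeled) with 0.1 µM capping protein, incubate with the test protein, dilute to 0.5 µM actin, and fit an exponential decay.
3. Normalize rates to controls without test protein, and report both midpoints, labeled by assay. Neither measures binding directly, so which better reflects affinity isn't established.

Tying up free monomers also slows growth, but neither SH3BGRL protein detectably binds them. If slowing growth needs micromolar doses, test monomer binding by sedimentation velocity.

Whether the gap extends to SH3BGRL-2, other cappers, nonmuscle actin or tropomyosin-coated filaments isn't established. Run the check in those cases rather than borrowing the ratio or ranking. Tropomodulin-3 lowers the depolymerization midpoint of SH3BGRL but not SH3BGRL-3, so test the combination if your system contains tropomodulin.

Depolymerization alone is adequate for tropomodulin-3 on bare muscle actin, and it is the right assay when you only care about protecting shrinking filaments. To decide how well a new capper blocks growth, measure elongation.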